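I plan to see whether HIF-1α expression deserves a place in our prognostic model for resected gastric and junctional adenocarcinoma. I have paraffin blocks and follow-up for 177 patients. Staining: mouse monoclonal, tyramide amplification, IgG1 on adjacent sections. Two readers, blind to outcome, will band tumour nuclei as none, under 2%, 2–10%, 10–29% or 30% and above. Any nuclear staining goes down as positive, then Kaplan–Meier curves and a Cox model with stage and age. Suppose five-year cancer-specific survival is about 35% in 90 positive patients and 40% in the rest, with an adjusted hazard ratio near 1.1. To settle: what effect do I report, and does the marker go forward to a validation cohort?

Your main exposure is the cut-off, since tyramide makes faint staining visible and barely positive tumours could dilute an effect in high expressers. If a third of your positives had a hazard ratio of 2 and the others none, their five-year survival would be roughly 32% against 40%, close to what you suppose. A subgroup effect is therefore not excluded. However, it requires a strong effect confined to about 30 patients, and nothing here points to one. Tyramide can saturate intensity, but you score the fraction of nuclei, so your bands should still rank tumours well enough for a prespecified trend test.

Precision is the other limit. Roughly 110 cancer deaths, evenly split, give a standard error near 0.19 on the log hazard ratio. That argues against a doubling of risk but leaves a modest effect possible. Your survival figures imply an unadjusted ratio of about 1.15, so stage and age are concealing little.

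Report an adjusted hazard ratio of about 1.1, with a 95% interval of roughly 0.75 to 1.6, as no evidence of independent prognostic value for any nuclear staining. Include the trend across bands, without hunting for a better cut-off. On these results, I would not take the marker to validation.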